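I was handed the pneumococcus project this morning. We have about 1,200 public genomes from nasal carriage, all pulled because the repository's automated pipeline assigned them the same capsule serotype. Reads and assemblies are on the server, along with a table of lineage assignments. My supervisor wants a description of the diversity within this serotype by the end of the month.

Everything I describe will depend on who belongs in the set, and so far that rests on a run I never saw. Even the same caller might answer differently here, perhaps through its version, settings or input. So I will type everything again, keep both columns, and divide matches by genomes compared.

Then I want the direction of the conflicts. If most point to one other serotype, I could be counting a second population as diversity within the first.

It is tempting to let the lineage table decide. But close relatives can carry different capsules, and borrowing the nearest relative's serotype could simply hand me back the original name. I need a tree of the disputed capsule genes, including undisputed isolates and confirmed references for both types. Separately, I will cluster core allele profiles and gene content.

Where my calls, the tree and the clusters all oppose the repository, I will relabel. Anything less stays unresolved, and I will estimate diversity with and without it. I know this problem only from Salmonella, so I cannot assume a rate for pneumococci.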